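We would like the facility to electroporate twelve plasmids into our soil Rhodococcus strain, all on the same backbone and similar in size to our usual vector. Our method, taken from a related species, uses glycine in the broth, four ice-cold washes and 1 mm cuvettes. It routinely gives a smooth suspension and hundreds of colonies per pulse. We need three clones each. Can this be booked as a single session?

We do look twice at an inherited method for a soil actinomycete, because relatives differ in how well they stay suspended. Nocardia cholesterolicum, for example, can clump in cold washes and give far fewer transformants than with room-temperature ones, probably because clumps hinder access by the DNA and the pulse. A strain like that would need a pilot before we promised a date.

The problem depends on the cells aggregating, though, and yours come through these very washes dispersed and transforming well. That is exactly when cold washing should be kept.

One session is fine. We'll make one batch with your ice-cold method, and run twelve pulses plus the routine no-DNA control.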